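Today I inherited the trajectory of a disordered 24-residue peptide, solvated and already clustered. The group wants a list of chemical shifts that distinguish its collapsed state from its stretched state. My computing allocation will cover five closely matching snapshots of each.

My instinct is to keep nearby waters, since my amide protons will otherwise come out too low. But I need differences, and a shared offset cancels. Five accidental water arrangements won't cancel, and their scatter could wipe out most of the contrast. So I'll use continuum alone.

I'll relax each snapshot with PM7 in its frozen shell, then strip the water. UCBShift-X and SPARTA+ go first, because they cost almost nothing and may separate the states better than DFT. Then I'll run GIAO shieldings in COSMO (ε = 78.4) and reference them.

Could I just examine alpha carbons? No, atom type won't identify the responsive sites. For every nucleus, I'll divide the gap between state means by the pooled standard deviation and keep scores above 3.29, preferably from several methods. Amides that gain an internal hydrogen bond get a warning, since their offset may change.

Experience elsewhere is mixed, so I'll rerun a few residues with their waters and compare the spreads before trusting this choice.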